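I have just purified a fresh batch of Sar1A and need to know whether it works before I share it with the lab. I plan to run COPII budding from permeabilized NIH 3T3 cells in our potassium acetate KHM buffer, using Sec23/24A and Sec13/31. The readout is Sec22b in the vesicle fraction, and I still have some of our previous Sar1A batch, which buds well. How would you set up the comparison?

Keep your KHM. Acetate is a concern when probing the Sec24 B site, where it can compete with export signals and weak ligands such as 4-phenylbutyrate. You are testing Sar1 activity with Sec22b, which Sec24A captures at a different site, and acetate supports routine budding well. Titrate the old and new batches side by side on one membrane preparation, holding the other coat proteins and nucleotides constant. Include reactions without Sar1, and blot ribophorin I to detect ER fragments. Similar Sar1-dependent Sec22b release across the titration, with little ribophorin I, means the batch is ready.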